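Lineage labelling is meant to mark pancreatic acinar cells permanently, using a genetic switch active only in that cell type. In warm culture, freshly isolated human cells lose their identity while the labelling vectors arrive, so few are marked. Cold delivery preserves them. Material can keep changing while a procedure takes its course.

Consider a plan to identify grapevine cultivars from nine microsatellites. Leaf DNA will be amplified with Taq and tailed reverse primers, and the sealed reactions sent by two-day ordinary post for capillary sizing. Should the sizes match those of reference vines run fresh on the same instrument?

An unstopped mixture is again given time, which favours later forms over the original. The journey corresponds to warm culture, and correct fragment length to cell identity. Any drift could make a familiar cultivar look new.

Some alleles may read one base too long. A-tailed products can gain a second untemplated base, probably from surviving Taq, and tails that encourage the first addition can provoke the second. Within days at room temperature, the longer peak can supplant the original. Unlike the cells, these products are not adequately protected at 4°C.

Add EDTA to about 3 mM immediately after cycling. Since this panel's susceptibility is unknown, also post treated and untreated portions of a reference vine's product, and compare both with its fresh trace.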